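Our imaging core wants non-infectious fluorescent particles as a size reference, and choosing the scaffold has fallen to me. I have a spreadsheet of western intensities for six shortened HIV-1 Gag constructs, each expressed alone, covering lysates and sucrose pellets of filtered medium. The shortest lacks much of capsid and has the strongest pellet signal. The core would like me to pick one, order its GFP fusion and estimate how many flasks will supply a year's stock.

Both the order and the flask estimate assume that these pellets contain particles, and nothing in the spreadsheet establishes that. A Gag mutant can give a heavy band while building no recognizable shells, probably by leaving on vesicles or torn membrane. I could end up stocking debris as a size standard. The evidence comes from just one deletion in one cell line, so I can't give odds. I need electron microscopy before choosing.

First, I'll rerun the candidates beside full-length Gag and empty vector in the cells we will use for production. Results from proviral clones might not carry over.

Second, I'll measure lysates and pellets with the same antibody, checking that every construct retains its epitope. I'll compute 100 × (mutant pellet/lysate) / (full-length pellet/lysate) and label that column "release of pelletable Gag."

Third comes the deciding step. I'll fix cells at about 48 hours from independent transfections and have thin sections cut, including the apparent winner. I'll search the plasma membrane, cytoplasm and extracellular space. The full-length sample should contain dense spheres of around 100 nm.

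Fourth, I'll pair images with blots. A band plus round buds and free particles keeps a candidate in. A band with nothing but wide, dense patches points to failed assembly. A faint band suggests a scission problem if particles are tethered, or mistargeting if they are inside cells. Expression with neither band nor structures suggests that assembly stops early.

Fifth, wherever the two disagree, I'll image the pellet in case sections missed scarce or irregular particles. Protease protection and myristoylation dependence offer no shortcut, because vesicles loaded with Gag could show both.

Only confirmed particle formers get ranked by pellet yield. Since adding GFP makes a new construct, I'll image the fusion before estimating flasks. Today I can tell the core that the shortest construct is released in pelletable form, and that whether it makes particles is unresolved.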